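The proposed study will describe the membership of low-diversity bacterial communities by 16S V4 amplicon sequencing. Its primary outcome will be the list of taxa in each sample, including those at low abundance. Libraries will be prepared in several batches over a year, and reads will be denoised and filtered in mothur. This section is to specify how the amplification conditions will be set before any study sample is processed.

**Rationale.** Undetected chimeras would add false taxa to the primary outcome, so we will not select a polymerase on fidelity alone. For simple V4 mocks at 30 cycles, chimeras can make up roughly 8% of reads with Q5 or Phusion and 1% with AccuPrime, even though AccuPrime makes about twice the base errors. Denoising can remove most base errors in such communities, but UCHIME can leave up to half of the chimeras behind.

**Candidates.** We will compare our current enzyme with AccuPrime and KAPA HiFi, which both give around 1–2% chimeras under those conditions. Whether that advantage survives separate optimisation of each reaction remains open, so our own measurements will govern the choice. We will also inspect KAPA products for poor yield and primer dimers, although the concern rests on informal experience.

**Benchmark.** Each enzyme will amplify the same mock community of known sequences at our usual cycle number and at five fewer. The products will be added to a routine sequencing run.

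**Measurements.** For each condition, we will record product yield and the base error rate after preclustering at 2 nt. We will obtain the chimeric fraction with seq.error, which scores reads against all possible chimeras of the references. We will then count how many of those reads our usual caller fails to flag, since tools may differ in what they catch.

**Cycle number.** Because the chimeric fraction climbs with cycling, we will use the lowest number that gives sufficient product from representative extracts. We expect 15 cycles to be too few.

**Decision rule.** A candidate will replace the current enzyme if it gives clearly fewer chimeras, a similar yield and an acceptable denoised error rate. Failing that, we will keep the current enzyme and reduce cycles as far as yield permits. The resulting protocol will be fixed for every batch in the study.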